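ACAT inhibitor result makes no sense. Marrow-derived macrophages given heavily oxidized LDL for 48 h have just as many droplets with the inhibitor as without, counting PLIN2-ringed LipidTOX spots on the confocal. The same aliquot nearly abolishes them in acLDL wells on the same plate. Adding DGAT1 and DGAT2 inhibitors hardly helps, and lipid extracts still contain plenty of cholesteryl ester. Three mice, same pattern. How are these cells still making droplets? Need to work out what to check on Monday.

They probably aren't making most of them. Heavily oxidized LDL is poorly degraded and accumulates in lysosomes, carrying cholesteryl ester that needs neither ACAT nor DGAT. LipidTOX can stain that too, and nearby PLIN2 can pass for a ring in crowded cytoplasm. Your acLDL control shows the inhibitor works.

On Monday, costain LAMP1, PLIN2 and LipidTOX in oxLDL and acLDL cells, with and without inhibitor. Use PFA and 0.05% saponin, take z-stacks, and score both markers around each core in single slices. Lipid inside LAMP1 rings supports lysosomal storage even if PLIN2 rings it too, so keep double positives out of your droplet count. Convincing PLIN2 rings can surround endolysosomal lipid in RAW264.7 cells given cholesteryl hemisuccinate-enriched LDL, but the evidence is mixed and it may not apply to oxLDL, so check the ringed spots themselves. Include unstained and no-primary oxLDL wells, because oxidized lipid forms autofluorescent ceroid that can mimic either signal.

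If the spots are convincingly PLIN2-positive and LAMP1-negative, they may be older droplets that aren't turning over, or inhibition may be incomplete in those wells. Count droplets at time zero, start all three inhibitors an hour before loading, and refresh them at 24 h.

The best biochemical check is a labeled oleate pulse over the last 2 to 4 hours, followed by TLC. Abundant cholesteryl ester with little label points to imported or older ester, whereas continued labeling means ACAT is still active. Extract the oxLDL itself alongside to see how much ester you're supplying. If localization remains unclear, use electron microscopy to look for a limiting membrane.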